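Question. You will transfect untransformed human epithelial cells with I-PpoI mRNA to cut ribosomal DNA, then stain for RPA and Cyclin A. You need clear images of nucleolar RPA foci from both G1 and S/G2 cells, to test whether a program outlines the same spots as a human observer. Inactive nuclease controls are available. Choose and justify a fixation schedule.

Model answer. Sampling a triggered response just once raises the possibility that something early will have vanished. In manganese tracing of mouse brain, for instance, next-day scans understate regions that brightened within hours and then dimmed.

The counterpart here is the lead held by S/G2 cells. They account for nearly all resection in the first 2 hours, before G1 follows from about 4, possibly owing to sustained cutting. A study of cell cycle control would therefore need samples at 1 to 2 hours.

Losing that lead matters only if a conclusion rests on it. This test compares a program with a person on the same image, so the history of the foci is irrelevant. It needs clear signal in both groups, which late fixation supplies. Fix once at 6 hours, alongside the inactive control.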